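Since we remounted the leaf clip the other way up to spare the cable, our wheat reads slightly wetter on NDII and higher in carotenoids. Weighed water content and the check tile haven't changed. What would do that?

Most likely you are now measuring the other side of the leaf. Turning the clip over points the optics at the lower surface if people load leaves as before. Wheat's faces look alike, but the lower one tends to reflect more near infrared and less around 1600 nm, probably because of its structure. Both raise NDII with no change in water or on the tile, and carotenoid indices tend to read higher underneath too.

1. Test this first by scanning ten leaves on both faces at the same position, since the pattern in durum flag leaves may not hold for yours. If the difference matches your shift in size and direction, keep the mounting and mark the clip so that the original face always meets the optics. Wheat flag leaves often twist, so identify the upper face by its stronger ribs.

2. If the face isn't responsible, the leaf may be seating differently, sagging or exposing some backing in a way a rigid tile can't. Compare the same face in both clip orientations, then centre the blade, support the cable and check that the jaws close fully on the usual backing.

3. Less likely, daylight is entering past the gasket. Shade the clip with a dark cloth, and replace the gasket if the reading changes.

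If nothing explains it, restore the old mounting and add strain relief to the cable. Flag all scans since the remount, and pool them with earlier ones only after correcting with about 30 leaves measured both ways, spanning your varieties and treatments. Don't assume one offset fits all, as the face gap can change with watering. With full spectra, you could also fit water thickness with the PROSPECT leaf model, which seems less sensitive to face.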